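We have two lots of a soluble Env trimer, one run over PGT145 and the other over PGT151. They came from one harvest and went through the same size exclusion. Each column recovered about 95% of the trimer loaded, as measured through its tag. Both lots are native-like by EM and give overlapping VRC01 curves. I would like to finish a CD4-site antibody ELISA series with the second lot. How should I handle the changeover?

Treat this as an ordinary lot change. Switching antibody columns becomes a concern when a column keeps only some of the glycoforms in a harvest. The products can then differ at distant epitopes, including the CD4 site, despite looking equally native. Your columns each recovered nearly all the trimer, so the lots contain essentially the same population and any shift should be small. The overlapping VRC01 curves agree with that.

1. Measure both protein concentrations by the same method, and load the wells equally.
2. Run the lots side by side on one plate with your standard antibody, a negative control and a few previously tested antibodies spanning weak to strong binding.
3. Compare backgrounds, plateaus and half-maximal concentrations against your existing acceptance limits.
4. If they pass, continue with the second lot, record the changeover date and keep the standard on every plate.

Store the new lot in single-use aliquots. There is no reason here to add a third column or commission glycan mapping before finishing the series.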